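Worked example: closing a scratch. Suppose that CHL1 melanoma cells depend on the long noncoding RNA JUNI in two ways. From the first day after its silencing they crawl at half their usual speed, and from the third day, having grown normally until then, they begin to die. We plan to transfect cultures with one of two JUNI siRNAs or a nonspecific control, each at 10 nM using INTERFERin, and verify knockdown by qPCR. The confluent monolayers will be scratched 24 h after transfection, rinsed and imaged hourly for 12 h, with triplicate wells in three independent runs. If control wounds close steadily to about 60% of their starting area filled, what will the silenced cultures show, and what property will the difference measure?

The scratch is made 24 h after transfection and imaging ends at 36 h, so the whole recording falls within the period of slowed crawling. Could cell loss also hold the wound open? For that, the silenced cultures would have to be sparser when scratched or be dying during the recording. They grow normally until the third day, however, which begins at 48 h at the earliest, a good 12 h after the last image. All groups therefore start equally confluent and stay viable, and any modest contribution from cell division is shared.

With steady closure, the area filled is roughly proportional to the speed of the advancing edges. Controls fill 60% in 12 h, or 5% per hour, so cells moving at half that speed fill about 2.5% per hour.

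Given effective knockdown, cultures treated with either JUNI siRNA will show intact monolayers with roughly 30% of the wound filled at 12 h, against 60% in controls. The difference measures reduced cell migration.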